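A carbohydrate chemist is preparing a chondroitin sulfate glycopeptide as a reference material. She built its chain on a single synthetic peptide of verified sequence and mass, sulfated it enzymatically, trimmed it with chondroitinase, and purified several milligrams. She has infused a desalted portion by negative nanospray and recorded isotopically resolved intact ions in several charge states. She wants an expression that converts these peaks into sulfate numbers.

Start with how the ions form. A molecule of mass M that loses z protons appears at m/z = M/z − 1.00728. Each monoisotopic peak therefore gives M = z(m/z + 1.00728).

That mass is a sum of parts. The peptide contributes P, the unsaturated hexasaccharide 993.2809, each of k further disaccharides 379.1115, and each of s sulfates 79.9568. After removing any adducts, rearrangement gives:

s = (M − P − 993.2809 − 379.1115k)/79.9568

Negative mode becomes a handicap when P is unknown, as in a biological digest. It sequences peptides poorly, and switching polarity uses time needed for weak chromatographic peaks. In that setting, positive mode alone is preferable: HCD identifies the peptide, and the precursor supplies s, because sulfate loss is extensive in the collision cell but appears limited in a gentle source.

Here, P was verified beforehand, so nothing needs sequencing, and her ordinary negative-mode measurement is appropriate. She should insert P, find the k that makes s a whole number, and confirm that the composition fits within 10 ppm across charge states.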